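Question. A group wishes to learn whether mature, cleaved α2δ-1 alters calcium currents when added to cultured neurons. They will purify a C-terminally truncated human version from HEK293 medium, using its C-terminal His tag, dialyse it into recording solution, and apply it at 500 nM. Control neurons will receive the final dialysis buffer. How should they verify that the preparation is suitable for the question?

Model answer. Carry-over of imidazole might seem the main hazard, but dialysis and the matched buffer control take care of it. The harder requirement is that the experiment concerns one processed state of a protein, yet uses an engineered substitute. An altered construct need not mature like the original, and an indirect sign of maturity, trusted in the original, may appear in the substitute for some other reason.

For native α2δ-1, the familiar sign is a smaller band once reduction frees δ. The secreted truncation also gives a smaller band, about 180 kDa against 200, while being mostly uncleaved. Why it does so is unresolved. Relying on that sign, the group could find no effect on currents and declare the mature protein inactive, having applied very little of it. Ligand binding would not expose the error, because uncleaved protein still binds gabapentin and thrombospondin-4.

They should give the shift no weight as proof of processing, and find out what the reduced main species contains. An anti-His blot of reduced and unreduced samples follows the C-terminus: cleavage should transfer the signal to about 25 kDa, whereas uncut chains keep it in the large band. They should also incubate a portion with 10 mM DTT overnight at 4 °C, desalt, and compare its linear-mode MALDI-TOF mass with that of an unreduced portion. Cleavage predicts a loss of about 11 kDa plus glycans. If the tag and the mass both stay, the preparation is mainly precursor, and they need demonstrably cleaved material before recording.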